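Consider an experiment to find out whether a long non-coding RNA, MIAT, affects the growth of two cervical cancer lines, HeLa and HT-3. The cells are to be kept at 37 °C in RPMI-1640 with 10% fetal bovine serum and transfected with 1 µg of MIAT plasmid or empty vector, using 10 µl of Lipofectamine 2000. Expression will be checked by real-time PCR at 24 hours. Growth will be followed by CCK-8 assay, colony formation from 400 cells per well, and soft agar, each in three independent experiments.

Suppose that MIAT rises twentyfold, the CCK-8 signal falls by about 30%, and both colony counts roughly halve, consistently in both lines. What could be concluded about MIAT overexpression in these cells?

The first thing I would weigh is whether the transfection itself could explain the poorer growth. Ten microlitres of Lipofectamine 2000 per microgram of DNA is a generous dose and may stress the cells. However, the empty-vector cells receive the same lipid and DNA mass, so toxicity would have to be considerably worse with the MIAT plasmid to halve colony numbers. Plasmid size or preparation quality can make some difference, but nothing here points to one that large. CCK-8 alone could also reflect altered metabolism, but the two colony assays do not depend on that readout.

Transient expression will fade during the weeks that colonies take to form. That would generally weaken a real effect, and an early loss of survival or proliferative capacity can still leave fewer colonies, so it does not undermine the result.

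You might also wonder whether cells in serum-rich medium behave as they would in a tumour. They may not, since stroma, oxygen supply and immune cells are missing, and even soft agar is only a partial guide. That would matter for a claim about tumour suppression in animals or patients. Your question is about these cells in culture, where the comparison is direct and both groups share the same conditions.

You could therefore conclude that raising MIAT about twentyfold inhibits the growth of HeLa and HT-3 cells in vitro, reducing the viable-cell signal by about 30% and roughly halving both clonogenic and anchorage-independent colony formation. Agreement across three assays and two lines supports that reading well. Whether the effect comes from slower division or more cell death, and whether endogenous MIAT does the same job, are separate questions for follow-up.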